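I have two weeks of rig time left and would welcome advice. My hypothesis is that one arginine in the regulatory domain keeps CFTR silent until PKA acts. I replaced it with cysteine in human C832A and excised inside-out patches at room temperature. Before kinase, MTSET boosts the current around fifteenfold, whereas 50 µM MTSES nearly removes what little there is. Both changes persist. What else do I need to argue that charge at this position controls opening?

Spend your first days on C832A with the arginine intact. That channel can produce your apparent charge pattern by itself: MTSES shuts much of its current down irreversibly, and MTSET lifts it roughly threefold. Not every laboratory finds the same, so try both. Meanwhile, set your MTSES result aside, because normalizing to a badly inhibited control will not rescue it.

Your fifteenfold response is promising because it lies well beyond the expected background. To establish it, take parent and mutant through 1 mM ATP for three minutes or longer, MTSET from 50 µM to a plateau, washout in ATP, and 75 nM PKA. Subtract leak, then divide the post-MTSET current by the initial current and, separately, by the final current. Report both ratios. The first must significantly exceed the parent's.

Next, give fresh patches PKA before MTSET. If both constructs now rise similarly, by two- to threefold, that supports relief of inhibition without excluding direct stimulation.

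Finally, test alanine for the native side chain's role and lysine to mimic the adduct. Hold off on claiming charge control, since even an arginine-to-lysine change can release inhibition.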